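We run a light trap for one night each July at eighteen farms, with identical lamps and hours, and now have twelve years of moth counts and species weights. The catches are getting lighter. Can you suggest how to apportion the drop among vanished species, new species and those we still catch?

First measure the turnover that chance produces. Randomly split each night's individuals into halves A and B, and partition their biomass difference, in both directions, into lost, gained and shared species. Treat that as zero years elapsed. Compare those same halves between years, A with A and B with B, and regress each component on elapsed time, allowing for repeated farms and years. Departures from the zero-year value indicate change, per half-catch. Shuffling pooled years would absorb real decline into the baseline. Splitting cannot capture weather effects on trapping, and clumping may make it understate noise.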